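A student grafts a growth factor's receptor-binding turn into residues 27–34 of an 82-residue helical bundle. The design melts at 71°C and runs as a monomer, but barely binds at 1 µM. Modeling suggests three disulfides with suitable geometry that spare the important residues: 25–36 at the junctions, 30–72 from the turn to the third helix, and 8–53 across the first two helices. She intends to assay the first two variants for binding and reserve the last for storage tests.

**1. What could her plan overlook?**

The 8–53 variant could be her best binder. It ties the far ends of the stiff helices carrying the turn and could reposition it. Gains above tenfold are possible from such sites. Evidence is sparse and the mechanism unproven, so she must assay all three.

**2. Why does melting at 71°C not rule this out?**

In a simple model, apparent KD equals intrinsic KD divided by the fraction shaped correctly for binding. A melting curve does not report that fraction, since splayed helices are still helical. If only one molecule in thirty were competent, correcting the geometry could give up to a thirtyfold gain.

**3. How should she pick the winner?**

She should scout the parent and every variant from 5 nM to 50 µM, then center a twofold series on each estimated KD, allowing ample dissociation time. After excluding disulfide-linked dimers, she should choose by affinity and off-rate. Her benchmark is the growth factor mutated at the contacts her graft omits.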